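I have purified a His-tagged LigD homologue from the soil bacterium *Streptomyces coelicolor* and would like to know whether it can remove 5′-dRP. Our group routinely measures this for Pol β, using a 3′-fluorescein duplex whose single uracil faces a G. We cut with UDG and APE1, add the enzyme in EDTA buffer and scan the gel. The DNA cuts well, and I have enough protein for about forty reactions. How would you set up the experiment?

Give the enzyme a substrate whose gap is filled, or let it do the filling. UDG and APE1 leave one nucleotide missing beside the dRP. Pol β tolerates that, but *Bacillus subtilis* LigD shows release only once the nucleotide is replaced. Your buffer prevents synthesis, so an active homologue could look dead beside a perfect control. The evidence comes from endpoint gels on that one enzyme, so compare both substrates for yours.

1. Move your cut DNA into buffer with about 0.6 mM MnCl₂ and no excess EDTA. Set up tubes with no nucleotide, 10 µM dCTP or 10 µM CTP. CTP should favour sealing. Avoid ddCTP, which is likely to be inserted poorly.
2. Make a second substrate from two adjacent strands that cover every template base. The downstream strand needs the 3′ label and one additional, unpaired, 5′-phosphorylated deoxyuridine. Treat with UDG alone to leave a dangling dRP. Assay this without nucleotides, both with and without manganese.
3. Begin at 60 nM enzyme for 30 minutes at 30°C, with matched enzyme-free tubes. Those conditions suit 0.5–1 nM radiolabelled DNA, so titrate for fluorescein.
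4. Stabilise on ice with 100 mM fresh NaBH₄ and run 20% urea-PAGE.
5. Calculate release as P/(P + remaining dRP), where P includes the 5′-phosphate, adenylated and ligated bands. The last two can appear without added ATP. Use the blanks to correct for spontaneous loss and uncut DNA.
6. Check in an unreduced sample that sealed product survives alkali, since ligation directly onto dRP leaves a labile site.
7. Trap the enzyme–DNA adduct with borohydride on whichever substrate works. It should shift when you remove the His tag. A ligase-dead mutant may keep its lyase activity, so it is no negative control.

If release appears only with nucleotide or on the pre-filled nick, your homologue probably needs filling too.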